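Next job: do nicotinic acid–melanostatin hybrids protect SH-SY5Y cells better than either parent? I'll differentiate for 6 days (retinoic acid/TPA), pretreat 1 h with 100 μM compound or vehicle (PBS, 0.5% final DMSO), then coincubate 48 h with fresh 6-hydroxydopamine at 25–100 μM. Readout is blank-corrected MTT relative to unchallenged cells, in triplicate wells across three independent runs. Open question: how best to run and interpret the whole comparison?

My first thought is the solvent, since 0.5% DMSO is about 70 mM and can scavenge hydroxyl radicals or mildly stress cells. However, 6-hydroxydopamine injures largely through quinones, superoxide and hydrogen peroxide, which DMSO does little to remove, and the same concentration is present in the vehicle and compound wells. To change the ranking, it would have to erase the injury window or interact very differently with the hybrids and parents. Neither seems likely at this level, so matching DMSO throughout, including in unchallenged wells, is enough.

Next I wonder whether MTT could rise without more cells surviving. Nicotinic acid is an NAD precursor, and MTT reports reducing activity, so a metabolic boost is conceivable. Standard media already supply nicotinamide, however, so I expect little effect, and compound-only wells would reveal one large enough to rival the rescue. Fresh 6-hydroxydopamine can also reduce MTT directly, but it will have oxidised long before 48 hours, and matched cell-free blanks cover the coloured products.

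I would run the experiment as planned, placing the hybrids, nicotinic acid, melanostatin and vehicle on the same plates, each with and without toxin. I would add the freshly dissolved toxin promptly across all groups and make the main comparison at a dose, chosen from vehicle wells, that leaves roughly half the signal. After averaging triplicates within each run, I would compare each hybrid directly with each parent, treating run as a block. A hybrid that beats both without comparably raising the unchallenged signal can be reported as more protective at 100 μM in this MTT model. A mixture containing 100 μM of each parent would additionally show whether linking them matters, while a claim of greater potency would need concentration curves.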